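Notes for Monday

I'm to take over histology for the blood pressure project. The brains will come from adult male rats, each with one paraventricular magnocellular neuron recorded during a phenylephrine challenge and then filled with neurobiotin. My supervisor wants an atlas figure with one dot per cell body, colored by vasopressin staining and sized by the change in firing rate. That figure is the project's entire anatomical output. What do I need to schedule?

My first thought is whether this will take weeks of tracing. Vasopressin cells here can put out several axon-like processes from the soma or nearby dendrites. If I were reporting axon numbers or dendritic lengths, I couldn't pick one axon and call the rest dendrites; I would have to follow each to its end. But a dot needs only a position, a staining result and a firing response. None changes with the identity of a process, so routine soma identification will do.

1. I'll match each brain to its recording log, noting hemisphere and electrode coordinates so that I know where to cut.

2. I'll cut 70 μm coronal sections through the nucleus and keep them in order, with one side marked. The order will help me assign atlas levels.

3. I'll incubate the sections around the recording site in fluorescent streptavidin at 1:1000, wash them, and locate the filled cell body.

4. I'll stain its section for vasopressin with a second fluorophore, running our standard antibody controls alongside.

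5. I'll image the two channels sequentially on the confocal and score whether vasopressin signal lies inside the filled soma in the same optical plane. I'll do this before looking at the firing response.

6. I'll take an overview containing the third ventricle and fornix, choose the matching atlas plate, and transfer the soma's position onto it.

7. I'll put the animal number, coordinates, staining result and firing change into one table, with a row for each recovered cell, and generate the colored, scaled dots from that.

The schedule therefore needs sectioning, a staining run and a short imaging session for each batch. I'll book the vibratome and confocal, and set up the atlas plates while the first batch incubates.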